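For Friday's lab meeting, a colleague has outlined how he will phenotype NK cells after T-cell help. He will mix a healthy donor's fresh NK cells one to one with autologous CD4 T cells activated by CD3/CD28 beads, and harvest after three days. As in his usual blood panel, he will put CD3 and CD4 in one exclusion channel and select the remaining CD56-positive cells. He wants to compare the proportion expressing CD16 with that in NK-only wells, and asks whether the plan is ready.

The controls are right, but the exclusion channel needs to go. After contact with activated CD4 T cells, a fraction of NK cells carry CD3 transferred from the T cells, and many are dimly CD4-positive. Excluding CD3 alone loses roughly 5–40% of the NK cells, and adding CD4 to that channel puts more at risk. The discarded cells would pass for T cells, NKT-like cells or doublets, so his plots would give little warning. He would be comparing a trimmed population with an intact control.

Selecting on CD56 alone is not enough, because some T cells express it. He should mark the NK cells before mixing, with 5 µM CFSE for 10 minutes at room temperature and then a wash, using the same batch for the controls. At harvest, he should stain for CD56, CD16 and CD3 for 30 minutes at 4 °C in the dark, recording CD3 in its own channel. The denominator for his CD16 percentage should be all live, CFSE-positive singlets, including those whose dye has dimmed with division.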